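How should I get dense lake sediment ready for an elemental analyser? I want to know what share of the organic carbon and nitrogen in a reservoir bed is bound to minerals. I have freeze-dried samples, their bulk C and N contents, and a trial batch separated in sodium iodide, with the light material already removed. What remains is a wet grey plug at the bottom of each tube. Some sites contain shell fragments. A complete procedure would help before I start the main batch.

Best answer: Dry the plugs with the salt still in them. It is tempting to rinse them clean, but the sediment is now saturated with sodium. As the salt concentration drops, particles probably disperse and organic matter dissolves, and spinning harder will not retrieve dissolved carbon. In soil, expect three washes to remove roughly a tenth of the total carbon.

1. Analyse your NaI powder for C and N, because whatever it contains will be counted as sediment. Use a clean lot.
2. Keep to the same liquid for every batch and calibrate any sonication in it. NaI and polytungstate divide carbon differently at equal energy.
3. After the last separation, aspirate all the liquid you can. Rinse the light fractions as usual, but leave the plug unwashed.
4. Move it into a tared dish, keeping any water used for the transfer, and dry to constant mass at about 50 °C.
5. Record the mass with the salt, grind everything together, and store it in a desiccator, since NaI takes up moisture.
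6. Remove the shell carbonate by acid-fumigating weighed subsamples. Work in a fume hood, as iodine can be released, and agree on halogen trapping with the analyser operator.
7. Calculate pool C (g/kg sediment) = measured C (g/kg fraction) × fraction mass / starting dry sediment mass. Concentration and fraction mass must both include the salt, which then cancels. Repeat for N.
8. Calculate recovery (%) = 100 × summed pools / bulk content, using organic C throughout.

Carbon recovery of about 90% or more is reasonable. Nitrogen above 100% suggests contamination, while NaI can leave it well short regardless of washing, so interpret N shares cautiously.

The evidence comes from a few topsoils. To check your sediment, wash some spare replicates and compare their carbon recovery with unwashed ones.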